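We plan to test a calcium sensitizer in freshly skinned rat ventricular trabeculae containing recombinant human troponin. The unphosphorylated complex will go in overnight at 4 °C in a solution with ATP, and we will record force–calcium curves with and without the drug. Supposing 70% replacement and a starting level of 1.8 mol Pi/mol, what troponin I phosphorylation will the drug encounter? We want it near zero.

If exchange only diluted native protein, phosphorylation would equal (1 − fraction exchanged) × starting level, or 0.3 × 1.8 ≈ 0.5 mol Pi/mol. Expect about 0.9 instead, possibly because retained kinases phosphorylate incoming troponin.

Since replacement doesn't predict the level, measure it. Phos-tag blotting separates troponin I carrying zero, one or two phosphates, so mol Pi/mol = (1P + 2 × 2P)/(0P + 1P + 2P), an estimate where human and rat bands overlap.

Blot after exchange and after a mock experiment. If phosphate remains, apply lambda phosphatase (3,000 units/mL, 1 mM MnCl₂, no EGTA) for one hour at room temperature, wash, and record immediately.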